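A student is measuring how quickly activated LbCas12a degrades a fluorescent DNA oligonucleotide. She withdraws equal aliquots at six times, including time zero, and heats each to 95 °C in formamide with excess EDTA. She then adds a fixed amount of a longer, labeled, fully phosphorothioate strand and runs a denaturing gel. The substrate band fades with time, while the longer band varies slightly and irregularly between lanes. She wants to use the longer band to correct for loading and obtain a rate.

Divide each substrate band by the reference band in the same lane. This works provided that every aliquot contains the same amount of intact reference.

That condition can fail when the reference meets activated LbCas12a, which cuts even fully phosphorothioate or 2′-O-methyl strands. A reference inside the live reaction would call for locked nucleic acid (LNA) throughout, as partial LNA only slows cleavage or shifts its position. Reports on these chemistries differ, so such a reference should be checked in its own gel time course.

Here, the reference enters after the enzyme has been denatured and its magnesium chelated. It never meets active Cas12a, and the ordinary calculation follows.

1. Measure both full-length bands in an unsaturated image and subtract local background, so that intensity is proportional to amount.
2. Let N(t) be the intact substrate in the aliquot taken at time t, and let L be the fraction of that aliquot reaching the lane. The substrate intensity is S = aLN(t), where a is its signal per molecule.
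3. Let C be the fixed amount of reference added. It is loaded from the same tube, so its intensity is R = bLC, where b is its own signal per molecule.
4. Form the ratio Q(t) = S/R = aN(t)/(bC). The loading factor cancels, removing the variation that the two bands share.
5. Divide by the starting ratio to cancel the constants. This gives Q(t)/Q(0) = N(t)/N(0), the surviving fraction. The cleaved fraction is one minus this value.
6. Multiply the cleaved fraction by the starting substrate concentration and plot it against time. The slope of the early, linear portion is the initial rate. Repeat the reaction independently to estimate its uncertainty.

Small, irregular differences in the reference band are just what uneven loading produces. She can keep her phosphorothioate standard and calculate the rate as planned.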